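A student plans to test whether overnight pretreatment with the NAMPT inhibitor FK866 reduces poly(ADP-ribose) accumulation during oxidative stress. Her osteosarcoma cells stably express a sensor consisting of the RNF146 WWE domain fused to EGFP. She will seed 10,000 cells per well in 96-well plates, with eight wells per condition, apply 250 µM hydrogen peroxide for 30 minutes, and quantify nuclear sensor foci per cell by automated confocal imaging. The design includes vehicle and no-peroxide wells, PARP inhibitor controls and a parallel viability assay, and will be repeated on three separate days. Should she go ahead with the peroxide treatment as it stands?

We are counting places where EGFP has become concentrated in the nucleus. The WWE domain binds iso-ADP-ribose, the unit spanning adjacent residues of the polymer, so foci should mark poly(ADP-ribose). Sensor aggregates could also look like foci, but those would appear in the no-peroxide wells or persist under PARP inhibition, and she has both controls.

Next we ask whether foci could disappear with FK866 for some reason besides reduced polymer. Dying or detached cells would lower the total signal, but she scores per cell and measures viability in parallel. Overnight FK866 also generally depletes NAD+ well before cells die. A stably expressed EGFP fusion is unlikely to vanish over that period, and any major loss would be visible as dim nuclei in the same images. Lower NAD+ leaving PARP1 short of substrate is the very effect she wants to test.

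That leaves the peroxide itself. Its effective dose depends on cell number and on the medium, particularly pyruvate, which scavenges it. Assuming about 100 µL per well, she delivers 25 nmol to 10,000 seeded cells, or 2.5 pmol per cell, which is a substantial challenge. Pyruvate would shorten the exposure, but strand breaks and PARP activation begin within minutes, and both arms share the same medium. PARG turns the polymer over quickly, so thirty minutes may fall after the peak, although this dose and duration are within the usual range for detecting it. Crucially, if scavenging or timing erased the response, the vehicle-plus-peroxide wells would also lack foci. We would see a failed induction, which could not be mistaken for suppression by FK866. Three separate days will capture variation in peroxide strength and cell state.

We are left with little risk of a misleading result that her existing controls would miss. She should go ahead with the peroxide treatment as it stands.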